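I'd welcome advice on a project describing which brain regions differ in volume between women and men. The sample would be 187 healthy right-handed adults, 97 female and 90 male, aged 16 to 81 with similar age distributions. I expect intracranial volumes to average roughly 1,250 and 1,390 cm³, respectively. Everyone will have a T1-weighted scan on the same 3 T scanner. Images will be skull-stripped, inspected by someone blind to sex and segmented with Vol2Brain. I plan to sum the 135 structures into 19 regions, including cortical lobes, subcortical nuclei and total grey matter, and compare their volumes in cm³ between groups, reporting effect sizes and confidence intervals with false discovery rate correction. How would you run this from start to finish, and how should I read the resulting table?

The expected intracranial volumes differ by about 11%, and most brain structures scale with head size. Assuming a within-sex standard deviation of roughly 120 cm³, that gap exceeds one standard deviation. It would have to be small relative to regional sex effects to be ignored, yet those effects are usually a few percent at most. A region occupying the same fraction of the cranium in both sexes would be about 11% larger in men, and even one proportionally 5% larger in women would be about 6% larger in men in cm³. False discovery rate correction cannot remove this shared influence.

Simply dividing by intracranial volume introduces another distortion. Many structures grow less than proportionally with head size, so ratios tend to favour smaller heads and could create apparent female advantages of a few percent, comparable to the effects sought. Regression handles this better.

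Processing could also affect the adjustment. Vol2Brain expects whole-head images and performs its own intracranial extraction, so prior stripping could remove fluid spaces needed to estimate head size.

The study should therefore fix the 19 regions in advance, submit unstripped T1 images, inspect the masks and segmentations, and retain intracranial volume. Each region should be modelled first on sex and age, allowing a curved age trend, and then with intracranial volume added, checking overlap in head size and similarity of slopes between sexes. Both sets of differences should be reported with effect sizes, intervals and separate false discovery rate correction. The planned table will probably show larger male volumes almost everywhere, which is valid as a description of absolute size but mostly repeats the head size difference. Regional claims should rest on the adjusted columns, where most differences will probably shrink markedly, many will become indistinguishable from zero and a few may reverse.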